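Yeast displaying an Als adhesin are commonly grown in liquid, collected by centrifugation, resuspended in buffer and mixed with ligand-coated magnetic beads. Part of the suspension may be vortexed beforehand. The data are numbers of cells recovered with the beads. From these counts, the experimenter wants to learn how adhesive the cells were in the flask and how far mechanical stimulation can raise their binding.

Start with U, the initial binding of cells taken straight from culture. Force is thought to expose amyloid-forming segments that gather Als molecules into strongly binding patches, so each mechanical step can multiply U.

Let p be the factor from pelleting and resuspension, and v the further factor from vortexing. Spun cells give S = U × p, and spun, vortexed cells give V = U × p × v.

The usual experiment calls S the baseline, which assumes p = 1. For Als5p, however, p can be about 1.7 after a single spin and gentle resuspension. The baseline is then roughly 70% too high. A clear vortex response offers no reassurance, because p cancels out of V/S.

Nor can you borrow a correction factor, since the evidence covers one strain and one spin setting. U must be measured, and the procedure follows from that.

1. Remove the need to centrifuge by growing cells in buffered assay medium, such as synthetic medium with 50 mM MES, pH 5.5.
2. Read density on a separate aliquot and discard it.
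3. Swirl minimally and slowly dispense 1 mL portions for U. Prepare S by spinning and resuspending in the same medium, and V by also vortexing for one minute at 2,500 rpm. Use triplicates from at least two cultures.
4. Add one bead per ten cells and shake at 170 rpm for a fixed time of no more than ten minutes, since shaking itself activates cells within roughly fifteen.
5. Collect the beads magnetically, wash once gently, and release cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 using your own calibration. The count includes aggregated cells.
6. Report U as baseline, S/U as the handling artifact, and V/U as total inducibility.

Any unavoidable buffer exchange must first be rehearsed with the culture's own medium and reproduce U within the precision you need.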